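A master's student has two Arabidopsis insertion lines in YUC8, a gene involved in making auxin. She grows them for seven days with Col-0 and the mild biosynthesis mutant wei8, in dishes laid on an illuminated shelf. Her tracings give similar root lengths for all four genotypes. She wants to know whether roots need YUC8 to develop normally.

Question 1. Can she call YUC8 dispensable?

No. Even wei8 looked normal, so her conditions could conceal weak auxin deficiency.

Question 2. What should she change?

She should grow all four on vertical plates for three dark days, then four in continuous light. This gives wei8 misdirected roots and degenerating meristems. Horizontal plates reveal much less, even with that schedule.

Question 3. What should she inspect first?

She should confirm that wei8 differs clearly from Col-0 in root direction and tip organization, because the effect rests mainly on one laboratory's images.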